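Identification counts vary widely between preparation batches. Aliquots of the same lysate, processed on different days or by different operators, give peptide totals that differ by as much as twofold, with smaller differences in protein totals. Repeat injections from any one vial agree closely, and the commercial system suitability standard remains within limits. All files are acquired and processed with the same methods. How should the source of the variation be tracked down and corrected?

The variation arises in sample preparation, most likely from inconsistent digestion, followed by cleanup losses.

Compare good and poor batches in the existing files. More missed cleavages indicate weak digestion, lower total signal suggests losses, and missing early or late peptides implicate desalting or redissolution. Searches hide peptides beyond their missed-cleavage limit, so if poor batches have heavier precursors, including unidentified ones, try allowing five with higher mass and length limits. An open search will reveal alkylation faults or carbamylation.

Then have two operators prepare triplicates on two days with shared reagents, measuring peptide yield. Include a ready-made digest at the cleanup step. If it varies too, cleanup is responsible; otherwise, look upstream. If all variation disappears, suspect the original reagents.

Standardize on single-use trypsin aliquots at 1:50, verified pH 8, fixed digestion time and temperature, and fresh alkylating reagent. Avoid overdrying, inject equal measured peptide amounts, and include a control lysate in every batch. Watching each operator often reveals differences the protocol omits.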